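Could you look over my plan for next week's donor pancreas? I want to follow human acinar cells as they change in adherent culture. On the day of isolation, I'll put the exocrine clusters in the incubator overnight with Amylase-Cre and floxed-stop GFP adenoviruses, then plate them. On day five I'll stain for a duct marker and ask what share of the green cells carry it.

I would move that overnight incubation to 4°C. A night with these viruses at 37°C leaves fewer labelled cells in the plated culture, so you would have fewer to assess for your marker.

Give the fresh clusters each virus at a multiplicity of infection of 100 and refrigerate them. Take one portion through the same steps with only the reporter. In the morning, wash and seed straight into tissue culture plates, then allow five days at 37°C. That warm period is essential, as cells left cold make almost no GFP. Keep the full night and the immediate plating, since a brief cold exposure followed by five days in warm suspension does worse than a warm one.

Expect slightly under a third of the cells to be green, and expect them to turn duct-like. Cold might delay silencing of the Amylase promoter or help the viruses reach cells. Which explanation holds is unsettled and doesn't affect these steps. Resolve any GFP in the reporter-only well, then score your marker in the cold-transduced cultures.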